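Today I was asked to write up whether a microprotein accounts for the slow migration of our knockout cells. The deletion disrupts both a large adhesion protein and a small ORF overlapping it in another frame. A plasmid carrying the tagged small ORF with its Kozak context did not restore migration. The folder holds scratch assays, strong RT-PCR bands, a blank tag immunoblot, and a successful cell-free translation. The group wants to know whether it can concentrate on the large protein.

A failed rescue only counts if the cells made the microprotein, and nothing here shows that they did. The cloning removed the native upstream sequence, without which ribosomes can run past an internal start despite plentiful mRNA. That sequence can be worth keeping even with its competing AUGs. The cell-free band cannot reassure me, since the long leader's advantage with DNA can fade with transfected mRNA and flip in extracts.

I will compare the present plasmid with one extending to the transcript's 5′ end and another with that extension's AUGs mutated. All will have identical 3′ sequences, and none will encode the complete adhesion protein. I will transfect them into the knockout cells and measure protein and mRNA. The AUG-free leader is my first bet for yield.

If a band appears, I will repeat the scratch assay with that construct and its start-codon mutant, which should lose both the band and any protein-dependent rescue. This leader effect has little evidence behind it and may not apply to our gene. For now, I will report the microprotein's role as untested.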